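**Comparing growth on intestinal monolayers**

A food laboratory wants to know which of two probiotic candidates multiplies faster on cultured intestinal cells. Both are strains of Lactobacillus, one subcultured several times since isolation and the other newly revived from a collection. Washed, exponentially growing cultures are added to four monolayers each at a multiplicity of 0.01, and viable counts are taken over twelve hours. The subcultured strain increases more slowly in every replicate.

These organisms are bacteria, which reproduce by their own division. With viruses, a similar design would call for several doses anchored at 0.001, since defective particles in a passaged stock can exploit intact virus within a shared host cell and depress yields at 0.01. Lactobacilli have no equivalent particles, so the single inoculum is adequate.

Fit the natural logarithm of viable count against time over the exponential phase for each monolayer, then compare the slopes between strains. A reliably smaller slope indicates slower growth under these conditions.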